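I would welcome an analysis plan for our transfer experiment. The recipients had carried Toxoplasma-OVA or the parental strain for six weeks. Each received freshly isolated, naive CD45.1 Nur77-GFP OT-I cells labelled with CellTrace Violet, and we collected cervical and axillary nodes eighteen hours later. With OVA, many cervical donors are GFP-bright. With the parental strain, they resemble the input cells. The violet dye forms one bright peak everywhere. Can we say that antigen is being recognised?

A quick verdict based on the undiluted dye would wrongly call this experiment negative. Naive T cells generally need more than a day to complete their first division, whereas Nur77-GFP rises within hours of TCR engagement.

The reporter can mislead when cells are expanded in culture and then spend a week in a chronically infected host. Leftover GFP, antigen-independent induction or decay may then hide the difference between groups, and division has to settle the matter. You collected naive cells at eighteen hours. They have no culture history, their signal has had little time to fade, and your parental recipients show that infection alone has not raised it. Go ahead and read GFP in the usual way.

1. Gate live, single CD8 cells and select the CD45.1 donors. Check that each sample contains enough events for a stable percentage.
2. Check compensation with single-colour controls, since the donors are very bright in violet.
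3. Set a GFP-high threshold above the unstimulated input cells, and keep it fixed within each experiment. Naive reporter cells have some basal GFP, so non-reporter host cells would put the threshold too low.
4. For each mouse and node, calculate 100 × GFP-high donors / all donors. Record median GFP as well.
5. For each node type, subtract the parental mean from the OVA mean and give a confidence interval. Use mice as the replicates, with experiment as a block when combining repeats.
6. Assess axillary nodes against their own parental counterparts, since they may also contain antigen.
7. Describe the single violet peak as expected for this harvest time.

If the GFP difference is reproducible, you can say that the donors recognised antigen within eighteen hours of transfer. You do not need a week-long proliferation experiment to support that claim.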